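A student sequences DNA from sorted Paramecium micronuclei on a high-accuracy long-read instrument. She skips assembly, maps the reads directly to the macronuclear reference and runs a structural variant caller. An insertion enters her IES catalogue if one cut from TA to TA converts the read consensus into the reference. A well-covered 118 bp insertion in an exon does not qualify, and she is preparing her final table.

Question 1. Why might this insertion still be eliminated DNA?

Answer. Even with long reads, aligners merge two IESs separated by very few bases. One cut wrongly removes their spacer and a retained TA.

Question 2. How should she test it and the other exclusions?

Answer. She should find a TA-spacer-TA at the reference junction and match it within the germline segment. Both flanking pieces must be TA-bounded, reach about 26 bp and total the insertion length, here 118 bp. Deleting them must recreate the reference exactly.

Question 3. Does a match settle it?

Answer. No. Matches arise by chance and the rule's accuracy is unmeasured, so individual reads must support the spacer and both outer junctions.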